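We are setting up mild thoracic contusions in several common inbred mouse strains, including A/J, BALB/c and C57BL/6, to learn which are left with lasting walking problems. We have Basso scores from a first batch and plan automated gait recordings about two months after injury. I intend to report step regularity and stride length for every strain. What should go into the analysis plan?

Choose outcomes separately for each strain. Healthy A/J mice already have short strides, unusual paw placement and only about 50% regularity, so your plan could make them appear unharmed.

For A/J, lead with girdle support, meaning time on the forepaws alone or hindpaws alone as a pair, followed by four-paw support. Express each as 100 × time on that combination / total time analyzed. For BALB/c, try diagonal support, print position and regularity. For C57BL/6, try print position and hindpaw base of support. Stride length is unlikely to help.

These suggestions have limited backing, mainly in young adult males, so pilot them at your endpoint and demote those that fail to separate injured mice from shams. Plan on about 16 × (SD/difference)² animals per group for 80% power at α = 0.05.

Require plantar stepping, average three or more uninterrupted crossings, and run two-sided tests against concurrent same-strain shams. Adjust for speed, since slower mice use more paws at once. Distrust a null gait result wherever Basso scores stay depressed.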